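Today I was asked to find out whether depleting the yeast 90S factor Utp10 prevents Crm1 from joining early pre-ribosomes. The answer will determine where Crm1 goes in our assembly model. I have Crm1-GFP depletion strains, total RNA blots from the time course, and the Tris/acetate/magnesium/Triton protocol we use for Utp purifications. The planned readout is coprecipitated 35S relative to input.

I cannot measure a loss unless undepleted cells give a signal. Our Utp buffer can leave Crm1 with no detectable pre-rRNA, which would mimic failed recruitment.

I will therefore make the whole exportin buffer: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, plus protease and RNase inhibitors. It needs no Ran supplement.

For each time point, I will combine 15 A260 units of cleared extract in 250 µl with 500 µl of buffer, bringing NP-40 to 0.2%. Binding takes two hours at 4°C on 25 µl of anti-GFP beads. After washing four times with the same buffer and detergent, I will check bait on a fifth and extract RNA from the remainder.

Undepleted cells must show 35S, 27S and 20S above an untagged control. If the known cargo RNAs, 27S and 20S, are missing there, absent 35S tells me nothing. The evidence behind this recipe is thin, so I will first split one undepleted extract between both formulations.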